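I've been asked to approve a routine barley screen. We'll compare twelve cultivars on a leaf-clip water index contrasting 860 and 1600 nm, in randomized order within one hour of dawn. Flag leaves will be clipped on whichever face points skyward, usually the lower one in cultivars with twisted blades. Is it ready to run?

Most people would worry about daytime drying, but the short, randomized session covers that.

What bothers me is that a growth habit decides what gets measured. If the habit feeds the score, its owners will stand out spuriously. Disease genes can likewise seem specially wired in networks partly because they cluster in functions with unusual wiring. Here, twisted cultivars might be selected merely for showing their undersides.

In durum flag leaves, the lower face reflects more near-infrared and less at 1600 nm, probably through structure or composition. It reads wetter on this index, although the strong water bands favour the upper face. For barley that's only a suspicion. Before approving, I'll scan both faces of the same leaves in each cultivar and test for face effects and interactions. If they appear, we'll fix one face, or use PROSPECT-modelled water thickness once it passes the same test.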